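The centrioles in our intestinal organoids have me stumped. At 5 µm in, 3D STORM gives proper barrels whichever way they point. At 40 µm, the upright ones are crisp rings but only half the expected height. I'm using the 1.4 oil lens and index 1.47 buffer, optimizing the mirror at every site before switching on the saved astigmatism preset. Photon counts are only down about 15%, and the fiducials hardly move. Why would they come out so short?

Most likely your saved astigmatism preset is too weak at 40 µm. Even at index 1.47, spherical aberration builds with depth, and the higher orders left after mirror correction make the spots rounder. Your calibration reads rounder spots as closer to focus, so the fit compresses heights while the rings stay crisp. Focal shift explains only about 5 to 10%, and your photons and fiducials argue against signal loss or drift.

Step a bead at that depth through ±400 nm with the preset on. A fitted slope near 0.5 confirms compression, as would flattened cross-sections in sideways centrioles. Then work through these in order:

1. Compare mirror commands before and after loading the preset to make sure it adds to your correction rather than replacing it. Check for saturated actuators, and adjust spherical aberration until the bead looks symmetric through focus with astigmatism off.
2. Increase the astigmatism with depth. Simulate the PSF for your optics and buffer, removing only the modes your mirror corrects, and find the amplitude that reproduces your coverslip calibration curve at each depth. Or try 1.5 to 2 times the amplitude and tune it on the bead. Repeat the step test, and recalibrate there if needed.
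3. If the slope was near 1 from the start, your filters may be clipping the barrel ends. Loosen the width and z limits, and focus at mid-height.

If you cannot get beads that deep, derive the PSF from the blinking data with INSPR, which may also correct the scale in existing movies, though it cannot restore lost z precision. Avoid simply doubling z, since the compression may be nonlinear.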